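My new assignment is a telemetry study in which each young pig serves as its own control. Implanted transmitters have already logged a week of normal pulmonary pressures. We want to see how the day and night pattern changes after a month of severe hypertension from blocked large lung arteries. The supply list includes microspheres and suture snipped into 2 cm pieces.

A quick run with those supplies would probably mislabel mild, peripheral disease as severe, proximal disease. I need long strands, which persist centrally, probably by tangling. I will flush 15 cm lengths of size 0 silk singly with saline, about 15–30 per session, without beads, clot or drugs. Three weekly sessions will go left, right, left, leaving the right cranial lobe open, with pressure and output limiting each dose. Mean pressure should be near 50 mmHg four weeks afterward. Evidence is sparse, so I will check pilot animals by telemetry and angiography.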